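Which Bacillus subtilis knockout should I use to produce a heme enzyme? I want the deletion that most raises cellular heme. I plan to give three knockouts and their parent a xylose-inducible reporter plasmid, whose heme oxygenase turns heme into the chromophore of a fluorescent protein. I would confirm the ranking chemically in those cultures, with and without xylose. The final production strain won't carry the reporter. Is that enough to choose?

No. A reporter that consumes heme can invert a comparison. In Pseudomonas aeruginosa, a transporter mutant has less heme than wild type with such a reporter, even uninduced and measured chemically, but more without it. Your Bacillus strains could be vulnerable too, and omitting xylose won't tell you, since a leaky promoter still produces oxygenase.

Grow about four replicates of each strain with empty vector beside your induced and uninduced cultures, matching medium, heme supply and harvest time. Assay heme chemically per unit biomass, and choose your host by the empty-vector knockout-to-parent ratios.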